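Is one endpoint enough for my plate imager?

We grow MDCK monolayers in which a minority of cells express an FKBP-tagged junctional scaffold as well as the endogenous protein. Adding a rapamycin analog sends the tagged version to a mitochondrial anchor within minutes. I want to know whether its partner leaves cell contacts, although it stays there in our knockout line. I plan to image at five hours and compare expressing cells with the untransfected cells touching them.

Image live from the moment you add the drug, and plot cytoplasmic partner signal against cell distance from each expressing patch. Choose controls only where that curve reaches baseline. Rapidly rerouting a scaffold can disturb complexes despite endogenous protein, and the effect can cross into untransfected neighbors. A partner that stays junctional in knockouts may leave and come back within an hour, so your endpoint could falsely read as negative. The evidence comes from Dishevelled in fly wings, so check recovery time and several tagged-to-endogenous ratios in your own cells.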